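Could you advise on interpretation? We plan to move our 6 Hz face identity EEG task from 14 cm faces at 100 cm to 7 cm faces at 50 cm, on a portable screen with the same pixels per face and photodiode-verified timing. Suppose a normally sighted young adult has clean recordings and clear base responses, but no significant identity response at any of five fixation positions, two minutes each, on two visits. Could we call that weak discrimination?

Dropped frames are the usual suspect on a portable screen, but your photodiode covers that.

Halving a rapidly presented picture also caught my attention, because miniaturizing can make a normal observer look poor, perhaps by putting fine distinctions beyond the reach of a glance. With faces at 3°, some six adults in seven miss significance at one position or more.

For that to happen, though, the image has to shrink on the retina. You are halving the distance too, and keeping the pixels, so the eye receives the same detail. Both arrangements give 8°, above the roughly 6.7° at which detection flattens out.

You could therefore read the result in the ordinary way. With five positions and a second visit already included, report a reproducibly weak identity response on this task, and keep the display as planned.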